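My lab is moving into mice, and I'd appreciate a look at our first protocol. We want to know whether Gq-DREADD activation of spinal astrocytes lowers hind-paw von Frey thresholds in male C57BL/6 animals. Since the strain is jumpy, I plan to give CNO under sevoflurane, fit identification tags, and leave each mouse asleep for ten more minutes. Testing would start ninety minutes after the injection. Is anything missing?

You need an awake-dosed comparison. In male rats, this activation lowers mechanical thresholds when CNO is given awake, yet dosing untouched animals under brief, deep isoflurane abolishes the effect, even with testing after recovery. I wouldn't assume that mice under sevoflurane either share or escape that outcome.

Run a small pilot crossing DREADD or control vector with awake or sevoflurane dosing, giving every mouse CNO. Compare von Frey changes from baseline at about 1.5 and 4.5 hours. Tag the mice on an earlier day, and make awake injection with free movement your default, keeping sevoflurane only if hypersensitivity survives it.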